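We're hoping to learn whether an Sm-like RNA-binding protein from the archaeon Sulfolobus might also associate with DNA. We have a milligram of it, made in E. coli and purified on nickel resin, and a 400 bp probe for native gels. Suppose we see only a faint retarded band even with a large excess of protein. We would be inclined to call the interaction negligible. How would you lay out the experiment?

I would build it around the possibility that E. coli RNA is still attached, as happens with various RNA-binding proteins. With coilin, even SDS-PAGE and electro-elution leave it there, and it weakens or conceals the DNA shift. That masking isn't established for other proteins, but you need to exclude it before interpreting a faint band.

Give one aliquot 30 minutes at 37°C with RNase A and RNase T1, using 0.5 and 20 units respectively per 500 ng of protein as an adjustable first dose. Warm a second without enzymes, then add probe to both. Reserve a lane for RNases with probe, to catch DNA binding by RNase A, and one for digested protein by itself, to reveal host DNA.

Digestion sometimes leaves RNA or brings protein out of solution. Check that yours stays dissolved, lacks RNA on stained agarose, and reads roughly 0.5–0.7 for A260/280 once the fragments are removed. If not, anion exchange is worth trying, or else on-column 4–8 M urea and refolding, followed by the same checks. Let the soluble, RNA-free sample decide whether you pursue the interaction.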